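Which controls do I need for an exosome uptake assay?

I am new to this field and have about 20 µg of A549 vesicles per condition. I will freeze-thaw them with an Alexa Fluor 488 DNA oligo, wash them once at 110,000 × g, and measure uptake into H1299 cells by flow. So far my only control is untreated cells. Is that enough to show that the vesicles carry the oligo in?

Best answer: You need a free-oligo control, and it should replace your wash. At 20 µg, a single trip through the ultracentrifuge can remove almost all the vesicle-associated fluorescence, and your cells would look negative even with a working carrier.

Mix the vesicles with 1 nmol of oligo in 20 µL of DMEM. Run three rounds of liquid nitrogen, 10 minutes at −80 °C, thawing at 25 °C, and 10 minutes of shaking at 700 rpm. Pipette all of it onto about 100,000 cells, finishing at 250 µL in medium with vesicle-depleted serum. Your control gets the same DMEM and the same 4 µM oligo, minus vesicles. Keep the untreated cells and add a lipofected well.

Wash the cells after four hours. Report the fluorescence above the free-oligo control, along with percent positive. An excess shows vesicle-dependent signal, though it does not establish encapsulation or entry into the cytosol.

The spin loss has not been widely tested. You can check yours by capturing spun and unspun samples on aldehyde/sulfate latex beads and comparing their brightness.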